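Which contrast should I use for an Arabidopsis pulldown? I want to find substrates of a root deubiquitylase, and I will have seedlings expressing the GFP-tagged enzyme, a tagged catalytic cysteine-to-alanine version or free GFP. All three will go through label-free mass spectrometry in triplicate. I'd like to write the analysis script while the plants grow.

**Best answer:** The customary filter, mutant over wild type, discards any substrate the mutant stops binding. Human UCHL3 overexpressed in U2OS cells pulls down Ku80, an in vitro substrate, whereas its inactive C95A form doesn't. That may not carry over to your plant enzyme, but allow for it and look for proteins recovered only by wild type. Contrast each bait separately with free GFP, starting at twofold enrichment and 5% FDR. Keep hits from either contrast, including those the mutant loses, then test deubiquitylation in a separate assay.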